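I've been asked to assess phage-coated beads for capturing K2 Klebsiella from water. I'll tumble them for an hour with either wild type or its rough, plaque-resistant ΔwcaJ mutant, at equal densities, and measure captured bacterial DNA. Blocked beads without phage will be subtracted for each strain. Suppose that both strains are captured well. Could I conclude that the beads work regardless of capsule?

Sticky beads are the obvious objection, but the phage-free subtraction covers that. What bothers me is that my only evidence of independence would come from something nominally switched off. A trickle of production can be plenty when detection needs few contacts. In rabies tracing of neural circuits, a supposedly silent receptor probably leaks enough to admit tracer, even though its accompanying tag is too faint to stain.

Colony texture could be my insensitive stain, and the phage my sensitive tracer. I might then recommend the beads for truly bare cells that they would miss.

So I couldn't conclude it yet. In suspension, rough mutants that give no plaques, even ΔwcaJ, can keep large polysaccharide and adsorb most phage in an hour, probably by that polymer. Others look the same and bind next to nothing. Not every lab finds this, and for beads it is only my suspicion.

I'll obtain at least one other capsule mutant and measure free-phage adsorption for the mutants at 10 and 60 minutes and for wild type before progeny emerge, against matching cell-free tubes. I'll also run hot phenol extracts from about 10⁹ CFU, cleared of protein, nucleic acid and lipopolysaccharide, on 12% SDS-PAGE with alcian blue. I'll propose capsule-independent capture only if the beads also catch a mutant with no detectable polymer.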